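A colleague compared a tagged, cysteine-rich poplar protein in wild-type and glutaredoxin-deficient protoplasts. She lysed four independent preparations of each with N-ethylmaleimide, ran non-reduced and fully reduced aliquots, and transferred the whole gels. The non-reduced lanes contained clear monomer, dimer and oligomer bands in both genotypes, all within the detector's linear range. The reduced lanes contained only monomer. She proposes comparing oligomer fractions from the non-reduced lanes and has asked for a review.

Her analysis is appropriate. Proteins with many cysteines can cause trouble when every unreduced sample runs wholly as oligomer. In that case, subunits held by few and by many disulfides look alike, and a matched series of reductant concentrations is needed to look for a hidden difference. Here, both genotypes already show monomer alongside the larger species. The fraction has room to move in either direction, so a titration is unnecessary.

She should subtract background and calculate oligomer/(monomer + dimer + oligomer) for each non-reduced lane, using consistent boundaries and counting any specific signal in the wells as oligomer. She can then compare genotypes with each independent preparation as one replicate, reporting the difference and its uncertainty. Because reduction collapsed the complexes, the reduced lanes can be used to estimate total expression after normalization for loading.

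Her thiol block limits disulfide formation during extraction, although the values still describe the extracted protein. She can go ahead with the blots she has.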